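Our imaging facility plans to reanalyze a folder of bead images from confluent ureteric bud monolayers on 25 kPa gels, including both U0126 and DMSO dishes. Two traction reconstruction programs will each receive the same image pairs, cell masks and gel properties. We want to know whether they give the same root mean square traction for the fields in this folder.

Start with what determines a reading. Field i has a true traction Fᵢ, set by its cells, treatment and culture state. The programs return Aᵢ = Fᵢ + aᵢ and Bᵢ = Fᵢ + bᵢ, where aᵢ and bᵢ are their errors on that field.

Coverage matters when different cultures are compared to make a broad claim about a drug. In the ureteric bud line on these gels, U0126 traction is below control at about 80% confluence and above it at 100%, since the control value differs nearly threefold. That question needs both groups in both states.

Here each subtraction uses the same cells at the same instant:

dᵢ = Aᵢ − Bᵢ = aᵢ − bᵢ.

The true traction cancels, whatever set its level. Because the question covers only this folder, images at another coverage would add nothing to the answer.

The usual paired analysis follows. Choose an acceptable discrepancy in advance, run both programs, and plot each dᵢ against (Aᵢ + Bᵢ)/2. Report the mean and spread of the differences, and accept the programs as agreeing on these images if the differences fall within that tolerance.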